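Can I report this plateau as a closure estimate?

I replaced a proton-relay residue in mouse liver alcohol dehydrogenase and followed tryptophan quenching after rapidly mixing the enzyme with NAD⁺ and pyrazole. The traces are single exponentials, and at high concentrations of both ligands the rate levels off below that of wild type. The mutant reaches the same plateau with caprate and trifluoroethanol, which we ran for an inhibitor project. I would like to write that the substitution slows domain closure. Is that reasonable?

Yes, keep your pyrazole assay and report the plateau as an apparent closure rate. That reading fails when a relay mutation slows a first-order step after the trapping ligand binds, such as deprotonation, because extra ligand cannot hurry it. The plateau then depends on which trap you use. Yours is the same with adduct-forming pyrazole, with trifluoroethanol, which only deprotonates, and with caprate, which is already ionized. This agreement points to a shared step ahead of their chemistry. Proceed with your usual analysis, stating the assumption that the traps bind after closure.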